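Reading one symmetrical mass peak as one formula can miss whole groups of compounds in dissolved organic matter. Ions containing phosphorus or chlorine can merge with sulfur compounds of almost equal mass, and betray themselves when fragmented. Things that coincide on one scale may differ in how they break down.

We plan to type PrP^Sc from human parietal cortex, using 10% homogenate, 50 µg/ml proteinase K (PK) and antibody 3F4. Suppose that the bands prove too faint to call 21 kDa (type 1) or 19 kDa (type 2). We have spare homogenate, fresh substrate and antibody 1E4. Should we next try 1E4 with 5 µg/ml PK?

That would also name a species from one coordinate, crediting it with whatever else lands there. Our merged peak is the 19 kDa band. With 1E4 at 5–10 µg/ml, both type 1 and PK-sensitive abnormal PrP can produce it, inviting a false type 2 report. The evidence is sparse, but such a blot establishes no type. Progressive digestion serves as our fragmentation test.

1. Digest at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, and probe with both antibodies.
2. Type only the band persisting above 25 µg/ml, where type 1, type 2 and non-CJD controls read correctly.
3. If the signal fades near 25 µg/ml and 3F4 shows nothing, assign neither type. Investigate PK-sensitive PrP by immunohistochemistry and PRNP sequencing.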